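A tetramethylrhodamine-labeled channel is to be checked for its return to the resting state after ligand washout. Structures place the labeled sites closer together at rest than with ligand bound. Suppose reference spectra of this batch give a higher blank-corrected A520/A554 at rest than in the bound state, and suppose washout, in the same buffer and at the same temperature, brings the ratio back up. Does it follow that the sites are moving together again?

Start with how the spectrum arises. Let f be the fraction of resting channels, and let R and B denote the resting and bound absorbances at equal concentration. Absorbances add, so the measured ratio is

Q = [f × R520 + (1 − f) × B520]/[f × R554 + (1 − f) × B554].

Q rises with f exactly when R520/R554 exceeds B520/B554. Site separation appears nowhere in this expression. It must be tied to the two endpoint spectra by other evidence.

Trouble arises when that link is merely assumed and the dyes can touch in both states, because stacking also requires alignment. Thus single-tryptophan KcsA in detergent, heavily labeled with this dye at its inner gate, gains dimer absorbance as acid separates the sites.

For the present channel, the link is supplied. The structures identify rest as the closer state, and the references assign it the higher ratio. Washout concerns the same transition, batch and conditions, so rising Q means rising f. Read the increase in the ordinary way, as a return to the state with closer sites.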